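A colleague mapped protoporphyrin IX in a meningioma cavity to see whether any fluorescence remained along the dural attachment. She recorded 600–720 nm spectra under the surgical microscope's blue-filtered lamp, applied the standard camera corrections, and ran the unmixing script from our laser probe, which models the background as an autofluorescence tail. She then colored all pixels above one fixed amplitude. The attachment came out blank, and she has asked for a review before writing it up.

Reporting the attachment as negative could overlook weak fluorescence. Reflected lamp leakage can tilt the background upward, which a falling tail cannot follow. The mismatch widens uncertainty and probably lowers the porphyrin estimate. That bias is inferred, so check it by adding known signals to blanks and refitting.

She should fit nonnegative porphyrin and photoproduct spectra plus b₀ + b₁(λ − 660)/60, allowing both coefficients either sign. She should also replace her cutoff with each pixel's uncertainty, coloring it only where the porphyrin amplitude exceeds its 99.99% confidence half-width, about four standard errors.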